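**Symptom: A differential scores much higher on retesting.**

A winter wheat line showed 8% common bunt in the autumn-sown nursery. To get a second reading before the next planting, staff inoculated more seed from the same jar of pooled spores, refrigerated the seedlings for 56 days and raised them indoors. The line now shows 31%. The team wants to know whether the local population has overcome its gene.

**Explanation:** The retest changed the environment. Extended cold followed by indoor culture can raise infection enough to carry an effective gene well past the 10% field threshold. Pooled spores may contain a rare virulent race, but this retest cannot tell that apart from the effect of growing conditions. Checks offer little protection, as very resistant and very susceptible lines may hardly change.

**Remedy:** Leave the verdict open and repeat the nursery test.

1. Apply 0.75 g of those spores per 100 g of seed, including both checks.
2. Plant in autumn soil at 5–10 °C, with about 140 plants per plot in two or more randomized blocks.
3. Divide heads with any bunt by all heads and multiply by 100. Question any pass if the susceptible check is below 50%.
4. Declare the gene overcome only after repeated field scores above 10%. If the seasons disagree, add another.

If the line keeps passing outside, use its gene alongside other effective ones and note possible environmental sensitivity. Little is established about which genes behave this way, so rely on your own paired results.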